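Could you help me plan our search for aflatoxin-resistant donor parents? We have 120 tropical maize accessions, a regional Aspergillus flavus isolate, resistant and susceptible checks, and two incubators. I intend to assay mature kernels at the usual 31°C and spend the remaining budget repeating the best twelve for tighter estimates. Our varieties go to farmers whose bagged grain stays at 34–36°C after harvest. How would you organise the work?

Keep your first pass, but set the second incubator to 35°C when you repeat the twelve. More replication at 31°C cannot reveal whether resistance survives in those bags. A few extra degrees can remove a kernel's entire advantage while barely slowing toxin formation by the fungus.

For both stages, place 10 g of undamaged, viable kernels in each flask, adjust to 25% moisture, and incubate with your regional isolate for five days under gas-permeable stoppers. Allow at least three replicates in each of two runs. In the second stage, run 31°C and 35°C concurrently, with both checks and killed kernels in each incubator.

Measure spores and aflatoxin separately. An accession can support few spores and still be heavily contaminated.

Read the controls first. The checks need to separate at 31°C, but their convergence at 35°C is no reason to reject the data. If heat raises toxin only in the living kernels, the host is probably failing. If even killed kernels contain little, the fungus is probably inhibited, and low readings earn no credit. Bear in mind that autoclaving may alter the kernel surface as well as kill the embryo.

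Next, analyse log-transformed values for accession, temperature and their interaction, making comparisons within temperatures. The decision that matters most is to select on each accession's larger toxin mean, choosing those for which it is smallest. If all twelve do badly at 35°C, widen the search.

Before crossing, give a separate batch from each finalist a shallow cut over the embryo and assay it, since rankings for sound grain may not apply to damaged grain.

Evidence for heat failure comes from few maize types and one isolate at constant temperatures, so I cannot predict how many candidates you will lose. Confirm preharvest performance in the field.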